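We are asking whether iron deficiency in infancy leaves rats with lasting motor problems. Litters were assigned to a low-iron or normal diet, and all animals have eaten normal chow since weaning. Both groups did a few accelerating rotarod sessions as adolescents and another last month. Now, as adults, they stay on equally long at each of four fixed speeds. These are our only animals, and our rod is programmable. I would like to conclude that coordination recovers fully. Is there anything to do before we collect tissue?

Yes, give them a motor challenge they have never met. Time on the rod reflects acquired skill as well as coordination, and the accelerating sessions trained your rats for the fixed speeds. Animals with a lasting impairment may have learned enough to match controls throughout. Giving both groups the same practice does not cancel this, because the impaired group may get more out of it. More rats or faster rotation would leave the same ambiguity.

First, assemble each rat's testing history, with ages and numbers of trials. Include adolescence, since learning may survive for months.

Next, program the rod to reverse direction rapidly, at a setting hard enough that controls fall too. Choose that setting using other rats, so that yours come to it fresh. Run a couple of trials and keep the scores separate.

Within a few days, repeat the fixed-speed protocol. Without it, you could mistake a decline with age for a deficit exposed by the new task.

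Then examine the data by trial and sex before averaging, as a difference may be fleeting or limited to one sex. Account for litter in the analysis, because diet was assigned by litter.

If the formerly deficient rats struggle with reversals while still matching controls at fixed speeds, that suggests compensation, and you should not claim full recovery. If they manage both, you have better support for normal adult coordination. If you cannot run the check, write: "In rats with previous accelerating rotarod experience, adult fixed-speed performance did not differ detectably between diets; impairment offset by practice cannot be ruled out."

This precaution rests on limited work in mutant mice, and a reversal deficit could reflect the task's difficulty rather than its novelty. In your next cohort, randomly assign littermates within each diet to early rod sessions or none, and test all of them at one adult age. The untrained rats will show whether a deficit persists, and the diet-by-experience interaction will estimate how much practice hides.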